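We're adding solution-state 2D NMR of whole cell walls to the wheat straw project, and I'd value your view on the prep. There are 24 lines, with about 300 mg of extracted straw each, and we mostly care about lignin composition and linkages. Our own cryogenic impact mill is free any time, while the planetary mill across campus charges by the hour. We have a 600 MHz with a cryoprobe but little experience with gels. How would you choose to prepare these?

I'd pay for the planetary mill and use your cryomill only for pre-grinding. Good gels need ball milling to disrupt cellulose crystallinity, and cryomilled powder often swells poorly even when it looks fine.

- Pre-grind briefly and dry thoroughly. Avoid long runs in steel, since iron contamination degrades spectra.
- Mill 200 mg in a 50 mL zirconia jar with ten 10 mm balls at about 600 rpm, alternating five minutes on and five off. Try 45, 90 and 150 minutes of grinding on spare straw, then use the shortest that gives good spectra for every line, because milling cleaves ether linkages.
- Spread 50 mg along a 5 mm NMR tube, add 0.5 mL of 4:1 DMSO-d6/pyridine-d5, and sonicate until uniform. Make the gel in the tube, as it transfers badly.
- Run an adiabatic HSQC, such as Bruker's hsqcetgpsisp2.2, allowing roughly four to six hours each.

Expect good comparisons of S/G ratio and major linkages, but treat integrals as semiquantitative. Tricin, p-coumarate and ferulate will be overestimated.

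If minor linkages matter, digest the milled straw with cellulase to enrich the lignin. If gels prove troublesome, acetylation in DMSO/N-methylimidazole gives true solutions but masks native acetates. To save fees, include one cryomilled sample in the pilot, and switch only if its spectrum matches.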